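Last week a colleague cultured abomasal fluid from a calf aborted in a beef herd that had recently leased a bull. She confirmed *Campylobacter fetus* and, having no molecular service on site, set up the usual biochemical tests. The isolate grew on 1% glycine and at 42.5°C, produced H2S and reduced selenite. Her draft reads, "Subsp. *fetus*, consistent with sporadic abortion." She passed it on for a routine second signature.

I would not countersign this, because none of the findings excludes subsp. *venerealis* biovar intermedius. That organism can tolerate 1.1% glycine and matches *fetus* on H2S and selenite, while growth at 42.5°C is unreliable for separating them. The mistake is common enough to matter, and here it could let a bull take a notifiable venereal disease to another herd.

The decisive missing observation is whether the isolate grows above 1.1%. She should issue an interim report of "*C. fetus*, subspecies undetermined; *venerealis* not excluded" and proceed as follows.

1. Make plates spanning the cutoff, for example 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). Weigh the glycine for the total volume after blood is added, as a 0.1% step is just 1 g/L.
2. Adjust the suspension to McFarland 1, plate each level twice, and incubate at 36–37°C under microaerobic conditions for around three days.
3. Run genetically typed *fetus*, classical *venerealis* and intermedius in parallel. Each must grow on glycine-free agar, and only *fetus* should grow at 1.2% or above. This check matters because the cutoff has limited support and the suggested spacing is unvalidated.
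4. Write down the highest level showing unmistakable growth, and repeat the selenite and cysteine-medium H2S tests.
5. If both remain positive, call presumptive *fetus* when growth exceeds 1.1% and presumptive intermedius when it does not. Two negative reactions with no growth above 1.1% would point to classical *venerealis*. Faint growth or any other combination needs repeating or referral.
6. List the tested concentrations on the report. Obtain genetic confirmation if the result suggests *venerealis* or bears on the bull's breeding certification.

The reference laboratory can look for ISCfe1, which indicates *venerealis*, and then *tcyB*, which is present in intermedius and deleted in classical strains. Genome phylogeny can resolve the rare exceptions to either marker.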